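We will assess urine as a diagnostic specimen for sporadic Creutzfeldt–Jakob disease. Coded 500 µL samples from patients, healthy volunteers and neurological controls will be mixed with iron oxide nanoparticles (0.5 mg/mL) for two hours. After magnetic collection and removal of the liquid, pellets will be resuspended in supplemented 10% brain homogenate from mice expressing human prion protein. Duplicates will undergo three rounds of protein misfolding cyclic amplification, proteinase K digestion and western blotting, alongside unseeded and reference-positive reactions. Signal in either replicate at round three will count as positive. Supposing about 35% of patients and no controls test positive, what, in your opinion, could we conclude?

The low detection rate raises the question of whether the assay suppresses real positives. Urinary salts and metabolites, or the iron oxide itself, could interfere with amplification, and reference-positive reactions would not expose this unless they went through the same capture. However, magnetic collection removes nearly all the urine, and the pellet enters a large excess of brain homogenate. Each later round dilutes any carryover into fresh substrate, typically about tenfold, while surviving seeds multiply. To explain the missing 65%, inhibition would have to prevent recovery across all three rounds in both replicates. Losing some borderline samples is plausible, but wholesale masking is unlikely. Very few seeds in 500 µL, together with differences in how well disease subtypes convert this substrate, is a more natural explanation. Either way, 35% remains the sensitivity of the procedure as performed.

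The opposite concern is that serial amplification, with either replicate counting as positive, gives contamination or spontaneous conversion several chances to produce signal. Those events should affect coded patient and control samples alike. A background large enough to account for a third of patients could hardly spare every control, so clean controls and unseeded reactions argue strongly against it. The negative neurological controls also make a general effect of brain disease unlikely.

The supported conclusion is that urine from about a third of these patients contains prion seeding activity detectable by this method, with an observed specificity of 100%. The precision of that specificity depends on the number of controls; none positive among 100, for example, would still allow a false-positive rate of roughly 3%. Urine therefore shows promise as a noninvasive specimen for supporting a diagnosis, but a negative result cannot exclude disease. The result does not establish that the remaining patients shed no prions, or that urine transmits the disease.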